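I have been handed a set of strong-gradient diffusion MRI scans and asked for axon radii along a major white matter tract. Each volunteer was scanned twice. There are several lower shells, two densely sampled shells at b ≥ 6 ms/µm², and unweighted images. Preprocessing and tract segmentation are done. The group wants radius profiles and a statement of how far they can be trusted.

Matching rescans will only show precision, because a wrong model can repeat perfectly. My two high shells give two radii, from the spherical mean (SM) and spherical variance (SV), and these must agree if one axonal compartment produces the signal. That is the test I most need.

First I must confirm coherent fibers, negligible extracellular signal and pulse duration δ ≫ r²/D₀, with D₀ ≈ 2.5 µm²/ms.

1. I will fit spherical harmonics through order six to each shell with a Rician likelihood. SM and SV are the zeroth- and second-order coefficient norms divided by the unweighted signal.

2. I will average them within segments, aiming for SNR of 100, and simulate my noise level, since noise inflates weak SV and can mimic disagreement.

3. I will estimate parallel diffusivity D∥ from a standard-model fit at b ≤ 6.

4. For each shell I will form y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Each gives r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where b₁ < b₂, κ = 7γ²G²δ/(48D₀), γ is the gyromagnetic ratio and G is gradient amplitude.

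5. I will test paired differences per segment, then compare each person's profiles using Lin's concordance and its accuracy coefficient (concordance over Pearson correlation). I want no systematic offset and agreement approaching that between rescans.

6. I will sweep D₀ and especially D∥ over plausible values, and see whether any gap tracks dispersion.

If a gap survives, I cannot just keep SV as the clean answer. It cancels somas, but thick glial processes can inflate both radii, usually SM more. I would report both as effective MR radii and call glia an unproven explanation, since their relaxation and exchange rates are uncertain. Even agreement would not prove that I am seeing only axons.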